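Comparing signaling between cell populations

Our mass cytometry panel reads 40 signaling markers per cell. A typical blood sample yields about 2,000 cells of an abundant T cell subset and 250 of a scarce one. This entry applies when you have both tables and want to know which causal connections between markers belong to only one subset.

1. Bootstrap each subset at full size and record how often each edge is fitted, because single graphs are unreliable.
2. Score abundant-only edges as abundant frequency minus scarce frequency. Keep every cell, since downsampling usually costs more in sensitivity than it saves in false differences.
3. For scarce-only edges, repeatedly subsample abundant cells without replacement to the scarce count. Subtract those frequencies from the scarce bootstrap frequencies. This costs the scarce subset no power and typically equals or betters AUROC.
4. Verify on cytometry-like simulations, because support comes mostly from sparse linear Gaussian networks.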